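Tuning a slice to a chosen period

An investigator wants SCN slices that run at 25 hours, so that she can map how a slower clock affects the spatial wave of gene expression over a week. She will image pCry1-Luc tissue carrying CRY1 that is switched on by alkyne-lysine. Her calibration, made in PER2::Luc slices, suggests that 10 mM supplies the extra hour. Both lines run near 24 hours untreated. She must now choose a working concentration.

The usual approach is to read the dose off the existing curve, but this assumes that both lines respond equally to CRY1. Similar untreated periods do not establish that. In PER2::Luc tissue, one of CRY1's binding partners is a fusion protein. Tissue from pCry1-Luc mice retains native PER2 and can lengthen roughly twice as much. At 10 mM she could be mapping a 26-hour clock whose signal is fading.

She should first shift the calibration upward by 0.7–1 h across 1–10 mM. The leading candidate then becomes 1 mM, even if it did nothing in the fusion line. Next she should pilot vehicle, 1, 5 and 10 mM in both lines with a single virus batch, and select the concentration that brings pCry1-Luc slices closest to 25 hours. Before mapping, she should verify that this period holds over several cycles and reverts on washout.

Support for the size of the shift is sparse, and its mechanism is untested, so the pilot should use her actual imaging conditions.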